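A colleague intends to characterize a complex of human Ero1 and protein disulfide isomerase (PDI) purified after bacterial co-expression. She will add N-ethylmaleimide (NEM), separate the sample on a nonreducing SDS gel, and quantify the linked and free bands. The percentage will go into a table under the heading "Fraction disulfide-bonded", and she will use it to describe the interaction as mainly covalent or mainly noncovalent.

The gel is worth running, but the heading claims too much. With either Ero1α or Ero1β, a roughly 1:1 complex runs only about 15% linked after NEM. Linkage reaches about 90% when alanine replaces Cys400, the resolving cysteine that releases partners from PDI's a′ active site. Her plan could therefore dismiss a major linkage.

Most likely the bond is present in most folded complexes and is lost as they unfold in SDS. It is also possible that the bond comes and goes, and the mutation holds it in place. The wild-type reading is a lower bound under both explanations. Extra NEM or a longer incubation is said not to help, so she should proceed as follows.

1. Load equal amounts of complex reduced, to estimate the partner ratio, and NEM-treated without reduction, to estimate linkage. If linkage accounts for the associated protein, the original method can stay. If it falls well short, continue, because purifying together does not prove a covalent bond.

2. Make the two PDI resolving-cysteine mutants, C56A and C400A, separately. Co-expressing ERp57 is a practical precaution against misfolding.

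3. Incubate wild-type and mutant complexes in parallel with 20 mM NEM for 10 minutes at room temperature. Add nonreducing SDS buffer, heat at 95°C for 5 minutes, and run them together.

4. Use the mutant whose linked complex migrates with the wild-type one. That is C400A here. C56A gives no such complex with either isoform, and gives a faster, non-native species with Ero1α. A large rise implicates the mutated cysteine without measuring wild-type bonding.

5. If mutants are out of reach, try acid quenching followed by alkylation in denaturant. This has not been shown to work for these complexes, so run the usual preparation beside it.

She should retitle the column "Minimum fraction disulfide-bonded" and give the partner ratio and the C400A value columns of their own.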